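Inside a foil-wrapped dish, an RNA editor designed to work only under light can still switch on its reporter gene. Light merely recruits the editing enzyme, and cells make so much of this hyperactive protein that it finds some targets unassisted.

People may be just as hard to switch off. Told to abandon their aiming strategy in a reaching task, they probably retain a little, which is then scored as unconscious learning. The mechanisms differ, but both measurements are inflated by something officially inactive.

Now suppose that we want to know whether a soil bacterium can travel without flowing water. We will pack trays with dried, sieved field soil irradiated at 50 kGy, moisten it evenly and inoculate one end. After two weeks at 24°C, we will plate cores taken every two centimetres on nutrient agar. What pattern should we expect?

The tempting forecast is a trail of colonies ending where migration stops. But distant soil is blank only if irradiation succeeds more completely than darkness or a spoken instruction does. Any residents left alive have a fortnight to multiply on their dead neighbours. They would yield colonies all along the tray, making even a stationary inoculant look well travelled.

Either pattern is possible, because 50 kGy is no assurance of sterile soil. *Deinococcus* can withstand heavy irradiation in dried soil, at a frequency that remains unknown. Incubate and plate rewetted samples beforehand, and if they yield growth, autoclave the moist soil and test again. Then core replicate uninoculated trays on the same schedule, keeping their plates a week or longer. Before announcing a distance, confirm by strain-specific PCR that the farthest colonies belong to the bacterium you added.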